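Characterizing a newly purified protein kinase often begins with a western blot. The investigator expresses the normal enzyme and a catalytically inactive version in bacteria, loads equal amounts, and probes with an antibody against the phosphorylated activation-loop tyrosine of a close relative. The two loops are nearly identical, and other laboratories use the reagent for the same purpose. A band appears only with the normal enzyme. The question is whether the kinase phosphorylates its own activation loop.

An inactive kinase lacks autophosphorylation at every site, so an antibody binding any of its phosphotyrosines produces this pattern. The blot therefore supports tyrosine autophosphorylation without locating it. Homology and precedent cannot supply the location: the phospho-HIPK2 (Tyr361) antibody, used for DYRK1A Tyr321, also binds bacterially expressed DYRK1A-Y321F.

Run a tyrosine-to-phenylalanine mutant of the proposed site beside the other two proteins. A persisting band means the antibody is not site-specific. A lost band supports the assignment provided the mutant still autophosphorylates elsewhere. Settle ambiguous cases by tandem mass spectrometry.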